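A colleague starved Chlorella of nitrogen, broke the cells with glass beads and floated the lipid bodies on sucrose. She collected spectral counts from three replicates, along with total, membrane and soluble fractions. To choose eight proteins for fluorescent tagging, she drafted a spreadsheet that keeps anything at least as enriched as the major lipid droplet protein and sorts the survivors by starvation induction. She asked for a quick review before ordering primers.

The filter needs replacing. A true coat protein can be plentiful in a usable preparation yet unenriched against every control, possibly because contaminants dilute it and stray droplets enter the controls. Its ratio can neither define a cutoff nor justify starting over. She should check that it is abundant and that staining shows intact droplets.

She should retain proteins with at least two peptides that appear in all three replicates, divide counts by protein length, scale each sample to sum to one, and average. The most abundant tenth qualifies outright. Other proteins can enter through exclusive detection, over tenfold enrichment against any control, over fivefold induction or lipid-related homology.

With obvious contaminants removed, most of her eight constructs should come from the top of the abundance ranking, including a few unenriched proteins. Enrichment against all controls settles near ties. Induction should not lift a scarce protein, and a missing hydrophobic anchor should not sink a plentiful one.

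Support for this ordering is limited, so each fusion needs checking against a neutral lipid stain. Probably only a minority will colocalize.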